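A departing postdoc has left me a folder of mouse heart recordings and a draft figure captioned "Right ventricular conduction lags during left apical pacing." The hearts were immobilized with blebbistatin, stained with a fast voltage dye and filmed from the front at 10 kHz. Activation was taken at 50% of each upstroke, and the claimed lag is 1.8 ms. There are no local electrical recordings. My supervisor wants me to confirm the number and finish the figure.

Rerunning the script would only show that the number repeats. I need to know whether those right ventricular traces rise in one phase or two. A slow second phase, probably from the septum beneath the thin wall, lifts the peak and drags the 50% point about 2 ms later. That could be the whole finding.

I will classify the nearly raw upstrokes by shape and see whether fast-then-slow traces occupy the late area. Then I will retime the entire field at the peak Savitzky–Golay derivative, taking the shortest window with a steady peak and making sure it picks the first fast rise. The figure will show the shape map, both activation maps and their difference, with the lag calculated each way.

Even the derivative can run about 1 ms late on such traces. Neither error estimate is firm enough to subtract, and checking them would take new recordings with unipolar electrograms timed at the steepest downstroke. If the upstrokes are uniform, the original timing stands. If they have two phases, the conduction claim comes out of the caption.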